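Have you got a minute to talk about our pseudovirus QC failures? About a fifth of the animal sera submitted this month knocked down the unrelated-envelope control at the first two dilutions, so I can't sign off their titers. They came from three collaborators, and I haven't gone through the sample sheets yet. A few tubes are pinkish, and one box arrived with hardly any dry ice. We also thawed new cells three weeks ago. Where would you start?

I'd start with the sample sheets, sorting failures by collaborator, species, shipment, tube color and run date. My best bet is something in the samples, such as missed heat inactivation or toxicity from poorly collected serum, since only a fifth fail and only at the highest concentrations. Check whether any are actually plasma or came from drug-treated animals. If your control is VSV-G, see whether the failures are ferret sera, which can inhibit it nonspecifically even after heating. Ask about VSV-based vaccines or vectors too, because those can raise real antibodies against it.

Then rerun a few failures and passes with both envelopes, with and without 56°C for 30 minutes, alongside a serum-only viability plate. Include a serum that passed before the thaw, and use the previous cells in parallel if you have them.

- If heating fixes it, complement is the likely cause. Inactivate all sera consistently and retest.
- If viability falls with the signal, suspect toxicity from hemolysis, anticoagulant or contamination. Spin at 10,000 g for five minutes to clear debris, and try changing the medium four to six hours after infection.
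- If inhibition survives heating and the cells are healthy, you probably have a nonspecific serum inhibitor. For ferret sera against VSV-G, try a control bearing RdPro, a modified RD114 envelope. If that stays flat and prebleeds spare the target, the titers should stand. Otherwise, use matched prebleeds to set a higher starting dilution for that species.
- If the previously good serum now fails, look at the cells. Check seeding density and mycoplasma, and thaw another vial if needed.

Slight pinkness is usually tolerable, and antibodies generally survive a thaw, so I'd only blame those tubes or that box if the failures cluster there.

You can release samples whose own controls and plate controls passed. For persistent failures, a target titer far beyond the affected dilutions may be reportable with a flag, if your SOP allows. Report the rest as indeterminate because of nonspecific inhibition, and request fresh aliquots or purify IgG from irreplaceable samples. When you contact the collaborators, ask exactly who inactivated the sera, since each lab can easily assume the other did.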